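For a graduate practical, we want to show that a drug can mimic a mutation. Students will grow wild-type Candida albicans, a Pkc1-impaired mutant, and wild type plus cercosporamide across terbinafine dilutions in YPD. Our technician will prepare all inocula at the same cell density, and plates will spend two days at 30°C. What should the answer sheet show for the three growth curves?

Uneven inocula are the standard classroom worry, but having one person standardise them takes care of that.

Notice, though, that the mutant meets one compound while its chemical imitation meets two. An inhibitor reproduces a genetic defect only so long as it leaves the rest of the treatment working. If it also takes the edge off the challenge drug, the two routes to disabling a protein will give different answers.

Your mutant should stop growing at lower terbinafine concentrations than the wild type. The cercosporamide curve, however, may stay close to the wild-type one. This inhibitor can fail with terbinafine, and by report it even makes hypersensitive mutants resistant. That hints at inactivation, although nobody should teach the mechanism as established. Students would probably infer that the mutant's sensitivity has nothing to do with lost kinase activity.

Give the third set of wells staurosporine instead. Cercosporamide's good record with fluconazole doesn't transfer to terbinafine merely because both drugs block sterol synthesis. Since the direct evidence comes from a narrow set of conditions, rehearse with your teaching strain. Try doubling doses of staurosporine from about 5 to 1,000 ng/mL, and select the highest that retains about 90% of growth. Include terbinafine concentrations that alone reduce growth by less than half, so that enhancement will be visible. Once the rehearsal confirms it, draw both the mutant and staurosporine curves falling earlier than the wild type's.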